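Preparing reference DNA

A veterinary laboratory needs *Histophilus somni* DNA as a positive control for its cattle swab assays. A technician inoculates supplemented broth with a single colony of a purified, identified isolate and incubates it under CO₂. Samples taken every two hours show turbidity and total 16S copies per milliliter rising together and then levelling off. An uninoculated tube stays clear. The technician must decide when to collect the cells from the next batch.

A total 16S curve sums all the bacteria present and chiefly reflects the most numerous. In broth seeded with a whole swab, it can therefore flatten hours before a minority species such as *H. somni* peaks, and harvest must be timed from species-specific curves in known-positive samples. Here the inoculum was one purified colony, so the total curve is the target's own curve. A separate species time course would add nothing. Grow the next batch the same way, pellet it as turbidity reaches its plateau, and extract the DNA.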